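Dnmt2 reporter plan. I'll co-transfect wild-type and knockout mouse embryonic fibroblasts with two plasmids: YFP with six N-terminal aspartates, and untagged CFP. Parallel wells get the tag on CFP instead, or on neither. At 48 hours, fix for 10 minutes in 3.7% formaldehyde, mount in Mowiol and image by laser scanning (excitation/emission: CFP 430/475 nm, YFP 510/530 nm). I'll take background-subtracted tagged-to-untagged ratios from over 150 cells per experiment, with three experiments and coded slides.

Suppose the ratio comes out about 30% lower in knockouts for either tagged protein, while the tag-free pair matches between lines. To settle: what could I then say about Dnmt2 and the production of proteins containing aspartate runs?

The ratio responds to the amount of mature, fluorescent tagged protein relative to its partner in the same cell. Differences in transfection, cell size and general translation largely cancel. Bleed-through, autofluorescence or unequal fixation could distort one colour, but a colour bias between lines would appear in the tag-free pair and reverse direction when the tag was swapped. If the tag were irrelevant, all three pairs would behave alike. A 30% fall with either tagged protein therefore follows the tag.

Fluorescence at 48 hours reflects both synthesis and removal. Slower decoding of the aspartate run is plausible, because Dnmt2 methylates C38 of tRNA-Asp. Selective loss of tagged protein or message could give the same signal, but protein removal would need to be at least roughly 40% faster, specifically for tagged reporters in knockouts. That is possible, though less direct than the tRNA explanation. Separately derived fibroblast lines can also differ beyond Dnmt2, although any such difference would likewise have to be tag-selective.

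The result would show that the knockout cells accumulate about 30% less of a protein carrying six N-terminal aspartates, relative to an untagged partner and regardless of fluorophore. This supports a role for Dnmt2 in efficient production of such proteins. It would not measure a translation rate or establish the same effect for natural proteins with internal runs. Rescue with active versus catalytically inactive Dnmt2 would tie the effect to methylation, and pulse labelling with reporter mRNA measurements would locate it at translation.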